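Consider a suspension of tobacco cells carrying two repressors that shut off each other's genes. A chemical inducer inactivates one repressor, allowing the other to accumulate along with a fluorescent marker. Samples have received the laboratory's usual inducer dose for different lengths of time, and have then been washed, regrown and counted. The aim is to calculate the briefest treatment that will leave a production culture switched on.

In a simplified model, the opposing repressor accumulates from zero as dR/dt = a·f(c) − kR, where a is maximal synthesis, k is the loss rate, and f(c) is fractional derepression at concentration c. Reaching the commitment level H takes t = −ln[1 − kH/(a·f(c))]/k.

When a·f(c) barely exceeds kH, continuous induction succeeds, but slowly. Raising c then shortens t sharply, until f saturates.

This mechanism is unverified, so measure directly. Cross 1, 2.5, 5 and 10 times your dose with 15, 30 and 60 minutes and a proven duration. Report the shortest remembered pulse at each nontoxic concentration.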